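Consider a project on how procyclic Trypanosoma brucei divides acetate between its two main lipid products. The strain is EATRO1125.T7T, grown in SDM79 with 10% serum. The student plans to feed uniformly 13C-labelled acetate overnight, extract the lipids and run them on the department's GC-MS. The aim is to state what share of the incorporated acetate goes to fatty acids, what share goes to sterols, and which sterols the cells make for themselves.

Measure the shares with [1-14C]acetate, and reserve carbon-13 for identifying sterols. In these cells, GC-MS shows labelled sterols but no clear fatty acid enrichment above the natural background of around 1.5%. Radiolabelled acetate nevertheless enters both classes about equally, at roughly 10 nmol per hour per 10^8 cells each. The large fatty acid pool may dilute new carbon-13 into the background, although the assays also differ in label position and readout, so the GC-MS could be missing labelled molecules or the radioactive rate could be too high.

Begin by incubating 10^8 cells for 16 hours in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine, leucine and proline at 4 mM each. Include reference cells, since rates vary considerably between experiments.

Extract the lipids, divide the extract equally and dry both portions. Heat one in methanol and sulfuric acid (40:1) at 80°C for an hour. Cool it, add water and collect the fatty acid methyl esters in hexane. Dissolve the other in chloroform and methanol (2:1) for sterols. Run measured aliquots on separate thin-layer chromatography plates and quantify the radioactivity of each band in disintegrations per minute (dpm).

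Divide band dpm by the medium's dpm per nmol of total acetate. Multiply by two for the split, divide by the fraction loaded, and normalise to hours and cell number. Each class's share is its rate divided by the sum of the two rates. These figures describe retained acetate label and omit synthesis from other precursors.

Use a parallel carbon-13 culture to see which sterols are made. Endogenous sterols should be labelled, confirming uptake, while imported cholesterol should remain unlabelled. Take the shares from the radioactive bands, and describe the flat fatty acid enrichment as below detection.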